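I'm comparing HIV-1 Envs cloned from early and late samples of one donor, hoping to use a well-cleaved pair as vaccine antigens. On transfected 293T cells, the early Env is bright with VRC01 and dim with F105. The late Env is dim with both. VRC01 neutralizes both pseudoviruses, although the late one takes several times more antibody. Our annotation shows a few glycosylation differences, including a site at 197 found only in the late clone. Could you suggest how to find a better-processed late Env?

The customary ranking uses VRC01 divided by F105, but that fails when neither antibody can readily reach the CD4 binding site. The 197 glycan can have this effect while reducing neutralization only moderately. Your late clone may already be well expressed and efficiently processed.

Start by establishing its surface level with PGT121 and 2G12. In parallel, run dilution series of PGT151 and the non-neutralizing antibodies F105, b6 and 39F. Remove mock background and express each reading as a fraction of one expression marker that also recognizes your cleaved and uncleaved controls. If PGT151 is strong and the non-neutralizing set is weak by those standards, retain the clone.

Next, test it beside its own cleavage-defective version. Expression should hold steady while non-neutralizing staining increases, perhaps only about twofold. Settle the matter by pulling down plasma membrane Env with a cleavage-independent antibody and checking that gp120 dominates over gp160.

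If your antigen needs better VRC01 binding, try N197D in the vaccine construct. Support for this comes from few Envs, so verify that quaternary antibodies still bind and 17b stays low.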